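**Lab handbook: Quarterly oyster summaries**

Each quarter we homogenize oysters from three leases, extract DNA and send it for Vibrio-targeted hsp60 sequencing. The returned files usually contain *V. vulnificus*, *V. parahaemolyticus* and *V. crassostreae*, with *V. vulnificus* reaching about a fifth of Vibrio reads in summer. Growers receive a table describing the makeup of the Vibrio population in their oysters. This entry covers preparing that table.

The summer *V. vulnificus* figure is probably inflated, perhaps about twofold. Like *V. cholerae*, this species has an hsp60 copy on each chromosome, and primer affinity may add to its advantage.

1. Match reads to amplicon-trimmed genomic references containing both copies, initially requiring 90% identity, because looser matching admits other genera. Total the copies by species.
2. Take even and uneven mixtures of counted cells through extraction and sequencing. Simply halving reads would miss other distortions, such as a severalfold shortfall of *V. crassostreae*.
3. Calculate e = read share / cell share from the even mixture to measure each species' recovery.
4. Divide each oyster read share by its e and rescale to 100%, since shares depend on one another. For uncalibrated species, vary e and give intervals.
5. Confirm that this recovers the uneven mixtures, because replicates cannot expose a common bias.
6. Quantify total Vibrio by qPCR, since sparse samples give few usable reads.

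Mark uncalibrated *V. vulnificus* and *V. cholerae* values as probable overestimates. Support for this default is limited, so our own mixtures override it.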